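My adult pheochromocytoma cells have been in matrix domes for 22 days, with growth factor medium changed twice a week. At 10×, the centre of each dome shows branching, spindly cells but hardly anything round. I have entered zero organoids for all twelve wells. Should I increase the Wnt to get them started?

First search the rest of each well. These cultures can produce organoids outside the dome from about day 14, so your zeros may reflect where you looked. Scan wall to wall at 4× now and weekly, counting inside and outside separately. The spindly network may contract into a dense cluster, which you should exclude from the yield and collect separately. Feed gently from a clear spot and inspect the spent medium. At harvest, save the medium and rinse the floor before dissolving the dome. This pattern has limited support, so let your scans confirm it.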